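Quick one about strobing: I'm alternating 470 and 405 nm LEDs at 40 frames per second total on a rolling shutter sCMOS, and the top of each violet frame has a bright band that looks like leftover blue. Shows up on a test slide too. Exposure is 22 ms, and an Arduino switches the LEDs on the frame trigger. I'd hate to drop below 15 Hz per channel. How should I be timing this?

Light each LED only while all rows are exposing together. With a rolling shutter, rows start and finish at different times, so switching on the frame trigger lets some collect both colors. You can fix this and keep 20 Hz per channel.

1. Look up the readout time for your region and mode, often about 10 ms at full frame. The shared window is exposure minus readout, so 22 ms would leave about 12 ms.
2. Set a camera output to signal that window, usually called global exposure, All Rows or Fire All. Have the Arduino alternate colors on each rising edge and turn both LEDs off on the falling edge.
3. Without that output, wait the readout time plus 0.5 ms after the first row starts, then pulse until 0.5 ms before it ends. In this example, the light is on from 10.5 to 21.5 ms.
4. Recover the lost signal by raising LED power or cropping rows to shorten readout. If readout is too slow, use the fast mode, or run 30 frames per second with a 32 ms exposure.

Check on your slide with the 405 LED unplugged. The violet frames should match dark frames from top to bottom. If a band survives, check the blue driver's turn-off with a photodiode and end its pulse earlier.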